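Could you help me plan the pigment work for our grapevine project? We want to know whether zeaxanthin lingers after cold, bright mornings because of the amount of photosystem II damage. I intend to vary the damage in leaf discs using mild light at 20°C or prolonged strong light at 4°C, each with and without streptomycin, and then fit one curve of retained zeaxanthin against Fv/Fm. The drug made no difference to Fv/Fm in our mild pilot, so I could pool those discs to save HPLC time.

Keep those discs separate, since they are your most informative comparison. Streptomycin can leave more zeaxanthin behind at the same Fv/Fm, despite zeaxanthin epoxidase (ZEP) being encoded in the nucleus. ZEP may respond to interrupted repair itself. Pooling, or fitting one curve, would hide this and credit all retention to damage.

1. Give dark-adapted discs a one-hour infiltration with either 3 mM streptomycin or water, pairing discs from each vine.
2. For mild stress, use 1,000 µmol photons m⁻² s⁻¹ for 30 minutes at 20°C. For severe stress, use 2,000 for eight hours at 4°C. Allow four and 16 hours of recovery respectively, at 10–20 µmol photons m⁻² s⁻¹, because darkness limits ZEP.
3. Collect discs before and after exposure and at several recovery times. Darken each for five minutes, record Fv/Fm and freeze it for HPLC.
4. Express zeaxanthin (Z), antheraxanthin (A) and violaxanthin (V) as DEPS = 100 × (Z + 0.5A)/(V + A + Z). Compare drug and water within each regime, looking for similar maxima followed by different declines. The mild-stress gap may be only around ten points, so choose the number of vines from a pigment pilot.
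5. Use the severe regime to check delivery. If treated discs regain some Fv/Fm, uptake may be incomplete, and an absent pigment effect is inconclusive.
6. Follow epoxidation in thylakoids from preilluminated leaves, with and without added drug. Unchanged activity would support the expected indirect action.
7. Blot ZEP and D1 before proposing degradation, with PsbS and the large Rubisco subunit as controls. Use whole-leaf extracts, since about half of ZEP can be stromal. ZEP loss is known for severe cold stress and should not be assumed after mild light.

The mild-stress effect has little independent support, and its connection to repair is tentative. Treat step 4 as the test for grapevine.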